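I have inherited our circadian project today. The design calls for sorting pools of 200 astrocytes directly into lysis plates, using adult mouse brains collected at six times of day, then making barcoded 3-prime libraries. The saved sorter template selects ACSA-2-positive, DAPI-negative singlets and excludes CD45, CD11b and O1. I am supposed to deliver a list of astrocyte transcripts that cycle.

Each well is a tiny bulk sample, so I cannot remove an unwanted event after lysis. That makes the ACSA-2 threshold my main decision. The template includes intermediate events, which contribute neuronal as well as endothelial RNA. If their share varies between collection times, I could mistake that variation for a rhythm.

Can I count on neurons dying during dissociation? No, because their fragments may retain RNA while appearing to be DAPI-negative singlets.

I will keep the exclusions and split the positive gate into high and intermediate regions. Their forward and side scatter profiles differ, which will help me position the cut. Only high events will go into the plates, under the same rules at every time point.

The evidence for this is narrow, so I will first run qPCR on larger high-only and combined pools alongside unsorted suspension. I want Slc1a2 enriched, with Snap25, Syt1 and Pecam1 very low, and will tighten the cut otherwise. I should also note that truly dim astrocytes may be missed.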